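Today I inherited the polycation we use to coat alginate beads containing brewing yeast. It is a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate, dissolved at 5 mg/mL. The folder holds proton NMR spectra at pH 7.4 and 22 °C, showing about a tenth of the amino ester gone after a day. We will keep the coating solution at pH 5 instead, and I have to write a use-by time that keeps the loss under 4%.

These spectra change because the side-chain esters release dimethylaminoethanol and leave carboxylates behind. Those probably repel hydroxide, which would explain why a fast first day gives way to slower loss. A small allowance depends heavily on that fast phase.

I can't divide the pH 7.4 rate by 250, as hydroxide concentration would suggest. At pH 5 I should expect only a six- or sevenfold slowdown initially, and around twentyfold later. Neighbouring amines may set the ester's local environment, though that is unproven.

My budget is B = −ln(0.96) = 0.041, less any hydrolysis already present. With a starting estimate of k1 = 0.016 per day, B/k1 gives about two and a half days.

To claim longer, I need the released fraction x in our actual pH 5 solution, measured immediately, several times on day one, then daily for at least a week, with pH checks. Plotting −ln(1 − x) against time gives slopes k1 and k2, meeting at t1. If B exceeds k1·t1, the limit becomes t1 + (B − k1·t1)/k2. I'll use upper confidence bounds on both rates and age a separate batch to expiry.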